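# Loading fenofibrate into mesoporous silica

## Does the evaporation method affect release?

Fenofibrate loaded at 30% into Syloid 244 FP releases more slowly after rotary evaporation at 40 °C under vacuum than after atmospheric boiling. Expect a typical gap of roughly 25 percentage points in drug released across a two-hour dissolution profile. This holds for ethyl acetate, acetone and isopropanol, and solvent choice affects initial release less.

The cause is not established, since the methods differ in both temperature and pressure. Heat may keep the drug dissolved while it enters the pores. Alternatively, vacuum may remove solvent too quickly, in which case slow, cool evaporation might also work.

## How should I prepare the powder?

Use ethyl acetate. Powder from boiling acetone starts equally well, but its release falls in storage. Isopropanol gives slower release and more crystals.

1. Dissolve 2.4 g fenofibrate in 100 mL ethyl acetate and add 5.6 g silica.
2. Evaporate at 77 °C and 50 rpm, vented to the atmosphere, until no liquid is visible, allowing up to 30 minutes.
3. Only then dry below 10 mbar for 30 minutes.

Keep loading at or below 30%. Expect over 80% release within ten minutes in the test below, and essentially amorphous powder after eight weeks in closed vials at 40 °C and 75% humidity. At 35% loading, crystals appear in storage.

## Does amorphous powder guarantee fast release?

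No. Nearly amorphous powder can release slowly, and release can fall in storage with almost no change in crystallinity. Even fast-releasing powder can contain traces of crystals that X-ray diffraction detects and calorimetry misses.

Measure dissolution directly, under non-sink conditions. Use powder containing 150 mg fenofibrate in 900 mL of 0.1 M HCl with 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, paddle-stirred at 37.5 °C. Sample from 5 to 120 minutes, because the dissolved concentration can fall after an early peak.

Compare profiles using f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. Values below 50 indicate different profiles.

## What about other formulations?

The benefit is not established for other drugs, other silicas or larger scales. Where heat degrades the drug, cool evaporation remains appropriate. Otherwise, run this check.

Split one suspension between atmospheric boiling and 40 °C under vacuum, dry both alike, and compare dissolution in triplicate. If boiling gives faster release with f2 below 50, adopt it and retest release and crystallinity after storage. If not, stay cool and vary solvent or loading. If you cannot compare, start with atmospheric boiling for heat-stable drugs.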